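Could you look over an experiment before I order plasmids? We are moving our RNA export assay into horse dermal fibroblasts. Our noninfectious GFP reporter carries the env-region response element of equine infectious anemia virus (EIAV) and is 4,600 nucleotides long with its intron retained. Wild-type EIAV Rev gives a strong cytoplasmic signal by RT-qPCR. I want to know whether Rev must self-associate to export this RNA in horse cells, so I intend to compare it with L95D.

Change the mutant before ordering. L95D disrupts nuclear localization as well as self-association, so it fails even on RNAs that tolerate poor multimerization. You would see apparent dependence whatever the true answer.

1. Locate the residues in your strain by alignment. For an RNA this long, I would choose E109K, which localizes normally and makes a defect easier to attribute. Use lysine specifically. It retains some self-association, so normal export could conceal dependence.

2. If you can, also make full-length L95D with an SV40 nuclear localization signal (NLS) at its C-terminus, before the stop codon. Its severe multimerization defect makes it the better test of dispensability. Localization recovers only partly, so modest reductions are ambiguous. Wild-type Rev with the same NLS controls for the fusion.

3. In your fibroblasts, check localization by immunofluorescence and self-association by co-immunoprecipitation of differently tagged copies.

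4. Include short and long Rev-dependent controls. With your element, roughly 2,000 and 5,000 nucleotides are sensible starting points, although there is no universal cutoff. The mutant should remain active on the short RNA and be impaired on the long one. Failure on both suggests a general defect.

5. Across several Rev doses, measure cytoplasmic, nuclear and total RNA, with wild-type and no-Rev controls for every transcript. Unexported RNA probably decays, so cytoplasmic-to-nuclear ratios alone can understate a defect.

6. Infer dependence if your reporter's deficit clearly exceeds that of the short control.

Dependence tends to rise with length, so your conclusion covers this transcript only. To explore length, extend the reporter while keeping its protein product and single functional response element unchanged, remembering that added sequence may also add inhibitory elements. This approach rests on two mutants, mostly overexpressed in culture, which makes your own controls important. Even fully preserved export would not prove that Rev works as a monomer.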